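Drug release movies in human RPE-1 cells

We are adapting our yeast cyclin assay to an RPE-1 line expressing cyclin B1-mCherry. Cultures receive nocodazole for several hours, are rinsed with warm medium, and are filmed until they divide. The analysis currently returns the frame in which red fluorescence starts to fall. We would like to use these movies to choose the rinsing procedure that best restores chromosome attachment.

Cyclin loss establishes only that APC/C is active. In budding yeast released from long nocodazole arrests, slippage with Mad2 still localized can account for over half of complete degradation events, and washout may encourage it. That proportion has not been established in mammalian cells, so measure it here.

1. Add a validated Mad2-GFP reporter and image both colours together, because checkpoint status must be known in the very cell that degrades cyclin.
2. Cover all the chromosomes with each stack, since a missed focus would look like satisfaction.
3. Smooth the background-corrected cyclin trace and locate its sustained downturn. Keep arrested and partially degrading cells apart, as they are different outcomes.
4. Deconvolve, maximum-project and apply a Laplacian-of-Gaussian filter to Mad2, then take the cell's maximum to detect remaining foci.
5. Compare the value at the downturn with a focus-free baseline. The yeast cutoff is 1.1 times the G1 maximum, but it needs validating for this line.
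6. Compare rinses by the fraction starting degradation below the cutoff, remembering that Mad2 reports attachment indirectly. Division alone cannot demonstrate recovery.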